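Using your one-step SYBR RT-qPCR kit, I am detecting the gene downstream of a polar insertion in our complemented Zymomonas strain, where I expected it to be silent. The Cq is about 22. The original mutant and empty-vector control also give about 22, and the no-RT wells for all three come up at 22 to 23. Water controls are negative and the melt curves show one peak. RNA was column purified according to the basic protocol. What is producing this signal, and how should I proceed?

The signal is almost certainly from genomic DNA carried through the RNA purification. The no-RT wells are within one cycle of the complete reactions, so DNA could account for most or all of it. Columns alone leave DNA behind, and all three strains still carry the downstream gene. Genomic DNA gives the same single melt peak as cDNA, while the clean water controls argue against contaminated reagents. You can't yet tell whether the gene is silent.

Treat your existing RNA with DNase in solution, which is usually more thorough than on-column digestion. Use about 2 units of RNase-free DNase I for up to 10 µg of RNA in 50 µL of its buffer, for 30 minutes at 37 °C. Then repurify on a column, since heating with magnesium damages RNA and leftover DNase can interfere with the reaction. Requantify, because DNA may have inflated your readings.

Test a few no-RT wells before repeating the whole plate, using about 10 ng of RNA each. Aim for no amplification, or a Cq at least five and preferably ten cycles later than with RT. Five cycles corresponds to about 3% DNA signal. If the no-RT wells still come up early, digest again, and load fewer cells in future preps. If the Cq barely moves, run a blank extraction to check for amplicon contamination, and confirm that your no-RT mix really lacks the enzyme.

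For the repeat, include wild-type RNA and a stable reference gene, with no-RT wells for every sample. I would expect all three strains to be similarly low relative to wild type. Polarity is often incomplete, however. If substantial RT-dependent signal remains in all three, the likely sources are readthrough from the cassette's promoter or a promoter within the operon. RT-PCR from the cassette into the downstream gene will test for readthrough. If only the complemented strain regains expression, the plasmid may have recombined into the operon through the shared gene, so check the locus by PCR for integration or repair before crediting rescue to that gene.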